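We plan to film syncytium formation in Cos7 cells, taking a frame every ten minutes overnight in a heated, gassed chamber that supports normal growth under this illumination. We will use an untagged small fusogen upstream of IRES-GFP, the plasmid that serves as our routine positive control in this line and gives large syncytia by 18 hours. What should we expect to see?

Light damage is what most people would fear, but your cells grow normally under these imaging conditions.

Reading an activity through a reporter-bearing construct can be risky when that activity is marginal. IRES-GFP can, by an unknown route, leave a weak fusogen with green cells and no visible fusion, so negatives need retesting with the ORF alone. That concern requires some doubt about whether the construct gives detectable fusion, and yours is already a clear positive in these very cells.

Expect green cells to appear, merge with their neighbours and grow into large syncytia overnight. Use the plasmid as it is, with your usual empty-vector well. A clear positive needs no cassette-free version to show that it fuses cells.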